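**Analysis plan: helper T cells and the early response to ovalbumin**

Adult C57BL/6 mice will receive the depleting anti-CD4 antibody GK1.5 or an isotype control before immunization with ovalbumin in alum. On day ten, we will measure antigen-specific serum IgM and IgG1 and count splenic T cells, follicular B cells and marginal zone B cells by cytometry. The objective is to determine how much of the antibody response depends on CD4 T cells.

Differences between these groups arise when the injected antibody removes cells that display CD4, so their interpretation depends on which cells those are. In rats, most splenic marginal zone B cells display it, nearly half at about T-cell levels, and a weaker antibody response could reflect direct B-cell loss. This experiment uses mice, in which marginal zone B cells lack CD4. We will therefore follow the conventional interpretation of treatment as CD4 T-cell depletion.

We will confirm depletion by counting live, single CD3-positive, CD4-positive cells, using a detection clone that GK1.5 does not block. Absolute counts will be calculated as each population's fraction of live cells multiplied by the total live splenocyte count.

With the animal as the unit of analysis, we will compare log-transformed titers between groups separately for IgM and IgG1, and report ratios of geometric means with 95% confidence intervals. Lower titers after confirmed depletion will be read as dependence on CD4 T-cell help. B-cell subset counts will be reported as secondary outcomes, with no adjustment for direct removal by the antibody.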